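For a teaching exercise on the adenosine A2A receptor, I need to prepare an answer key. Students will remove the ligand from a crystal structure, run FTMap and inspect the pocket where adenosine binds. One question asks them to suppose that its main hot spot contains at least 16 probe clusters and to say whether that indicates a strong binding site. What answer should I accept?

Does the GPCR exception matter here? It applies when someone dismisses an interior allosteric pocket for missing 16, since real ones can have counts near ten. Those pockets need judging by whether either FTMap or FTSite places them in the first three, followed by experiments.

This question concerns the natural ligand's pocket and stipulates a passing count. Nothing is being rejected, and neither proposed explanation for low scores would undermine a high one. My key will accept the ordinary answer: yes, this is a strong orthosteric binding site.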